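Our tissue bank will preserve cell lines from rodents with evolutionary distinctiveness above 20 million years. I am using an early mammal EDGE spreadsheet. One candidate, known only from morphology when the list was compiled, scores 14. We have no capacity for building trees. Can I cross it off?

Keep it for now, and check whether it was in the source tree. Those lists imputed absent species by sharing relatives' ED, which can lose a third to a half of the value, so 14 could really exceed 20.

Rank tree-derived scores alone and judge imputed species on independent evidence. Look up when your rodent split from its closest living relative. A date older than 20 million years supports admission, because that terminal branch alone clears your threshold. Without decisive evidence, record it as unresolved. Reports of the bias vary, so check other imputed candidates against published dates too.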